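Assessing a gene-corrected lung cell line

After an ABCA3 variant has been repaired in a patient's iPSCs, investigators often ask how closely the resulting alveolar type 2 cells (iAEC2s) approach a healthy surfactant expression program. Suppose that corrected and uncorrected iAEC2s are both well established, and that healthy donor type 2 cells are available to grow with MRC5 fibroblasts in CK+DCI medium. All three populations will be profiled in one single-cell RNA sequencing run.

Reserve the fibroblasts for the donor cells. Putting every group on MRC5 appears fair, but iAEC2s lose SFTPC within seven days of coculture, and a fraction become KRT17-positive transitional cells. A successful repair could then look incomplete.

Use CK+DCI throughout. Seed the donor organoids roughly 21 days ahead and both feeder-free iAEC2 lines roughly 7 days ahead, so that all reach similar confluence on one capture day. Remaining differences from the donor may partly reflect feeders and culture age. Because few lines have been examined, confirm the feeder response and growth rates in a pilot.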